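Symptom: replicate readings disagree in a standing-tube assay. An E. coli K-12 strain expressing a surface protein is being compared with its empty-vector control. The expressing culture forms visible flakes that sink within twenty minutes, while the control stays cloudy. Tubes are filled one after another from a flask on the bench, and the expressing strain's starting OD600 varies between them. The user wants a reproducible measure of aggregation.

First decide whether the assay suits the strain. Standing tubes can mislead when neither culture clumps, because some proteins hold cells together only after close contact has been forced. That situation calls for pelleting the cells and following their release from the intact pellet during gentle rolling. Here, the sinking flakes show that cells already meet and stick in suspension. Settling is the right measurement, and the likely fault is uneven filling as flakes sink in the flask.

To correct it, swirl the flask in the same way immediately before each transfer, and use a wide-bore pipette. Fill identical tubes to the same height with cultures of matched density. Take each starting reading at once and time each tube separately. Leave the rack still, and draw later samples from a fixed depth.

Calculate the percentage remaining in suspension as 100 × OD(t)/OD(0), and compare strains across at least three independent experiments. A consistently faster decline supports reporting that the protein promotes aggregation of suspended cells under these conditions.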